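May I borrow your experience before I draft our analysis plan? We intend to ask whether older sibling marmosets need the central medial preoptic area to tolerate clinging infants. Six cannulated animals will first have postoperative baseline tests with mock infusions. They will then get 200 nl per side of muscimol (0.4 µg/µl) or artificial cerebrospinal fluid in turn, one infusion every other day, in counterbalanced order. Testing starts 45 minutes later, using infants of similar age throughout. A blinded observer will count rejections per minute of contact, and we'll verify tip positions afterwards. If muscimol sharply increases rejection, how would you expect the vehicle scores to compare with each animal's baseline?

The comparison depends on whether anything from one session survives to the next, and the first candidate is muscimol itself. You are giving 80 ng, or about 0.7 nmol, per side. Local doses of that size generally act for several hours, with recovery by the following day. To contaminate a vehicle test, an effective concentration would have to remain after 48 hours of diffusion and clearance, which is unlikely.

Tissue damage would last longer, and injury to this area could resemble inactivation. However, your baseline comes after surgery, so it already includes the effect of the guides. What remains is repeated injector insertion and fluid delivery. A slow 200 nl infusion is modest, and a short series would have to disable a substantial part of the area on both sides to produce marked rejection. I would expect some gliosis around the tips, which you can inspect when checking placements, but little behavioural consequence.

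Learning could also carry over, since a rejected infant might cling less or protest more next time. Scoring per minute of contact allows for much of the change in opportunity, and a few brief tests should weigh little against ordinary family contact between sessions. Using infants of similar age also removes the main reason for scores to drift, which is that carriers naturally reject older infants more.

I would therefore expect vehicle scores to stay close to each animal's baseline, with rejection rising on muscimol days and falling back in between. Make muscimol versus vehicle within each animal your primary contrast, and report vehicle versus baseline as a check on recovery and the infusion procedure. Plotting vehicle scores in session order will show any unexpected drift, but I see no reason to change the schedule.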